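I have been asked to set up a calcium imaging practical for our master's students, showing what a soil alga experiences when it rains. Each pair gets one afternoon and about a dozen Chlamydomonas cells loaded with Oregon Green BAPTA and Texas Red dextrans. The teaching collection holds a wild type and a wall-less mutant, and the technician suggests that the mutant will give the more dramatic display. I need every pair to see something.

I will order the walled wild type. Losing the wall sounds sensitizing, but such mutants can give no spikes on dilution, even though they may respond readily to salt. With walled cells, each pair can expect roughly half or more to fire. Our rain will be a rapid switch to deionized water with 50 µM CaCl₂, because halving the buffer is too gentle. Students will score green/red ratios more than 3% above baseline for at least two consecutive frames, since spikes average only about 6%. The strain evidence is thin, so I will rehearse with both.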